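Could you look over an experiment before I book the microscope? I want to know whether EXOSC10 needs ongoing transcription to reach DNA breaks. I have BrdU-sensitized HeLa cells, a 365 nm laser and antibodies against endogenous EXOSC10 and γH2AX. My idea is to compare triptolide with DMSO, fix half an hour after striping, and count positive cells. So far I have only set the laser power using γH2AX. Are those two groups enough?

Your DMSO group needs changing first. With vehicle alone, so much EXOSC10 sits in nucleoli that stripes are hard to see, leaving you little visible recruitment to lose.

1. Give both groups 40 nM actinomycin D one hour before irradiation, and maintain it during imaging. This dose mainly stops RNA polymerase I, letting EXOSC10 spread through the nucleoplasm.
2. Add 10 µM triptolide or matched DMSO for the last 30 minutes before striping.
3. For a second test of transcription dependence, treat another dish with 8 µM actinomycin D for an hour. Never use that dose for your control. It also blocks polymerase II and impairs recruitment.
4. Fix as planned, and calculate the percentage of γH2AX stripes that contain EXOSC10. Examine 20–30 cells per preparation in three experiments.

Beforehand, stain unirradiated cells to verify equivalent nucleolar release across treatments and to look for drug-induced γH2AX. Ethynyl uridine labelling will tell you whether nucleoplasmic transcription survives at 40 nM. Stripe one drug-free dish as well, since the gain in visibility has not been quantified.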